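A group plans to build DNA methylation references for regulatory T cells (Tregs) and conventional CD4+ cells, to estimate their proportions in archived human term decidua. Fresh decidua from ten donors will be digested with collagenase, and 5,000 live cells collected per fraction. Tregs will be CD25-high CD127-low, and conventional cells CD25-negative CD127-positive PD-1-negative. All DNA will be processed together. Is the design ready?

These references must stand for whole populations, yet entry depends on matching a narrow description. Whenever some true members fail such a description, the survivors give a distorted portrait. The speed of molecular motors, for instance, can be underestimated when only those swinging a marker bead in a tidy ring are measured.

Here the missing members are decidual Tregs that express CD127, and PD-1-high FOXP3-negative cells, which expression data suggest are probably conventional effectors. With a mainly resting conventional reference, marks of activation could be assigned to Tregs. Effectors in the archived tissue might then inflate the Treg estimate.

The sort should therefore be revised. Define decidual Tregs as CD25-high CD26-low, with no CD127 requirement; CD25/CD127 gating remains suitable for blood. Define conventional cells as CD25-low/intermediate at any PD-1 level, stopping short of the Treg boundary. Evidence across laboratories is inconsistent, so compare both Treg gates for purity and recovery against FOXP3 and Helios in spare digests from several donors. Finally, restain the sorted fractions, and allow in the references for a Treg fraction that may be only about four-fifths pure.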